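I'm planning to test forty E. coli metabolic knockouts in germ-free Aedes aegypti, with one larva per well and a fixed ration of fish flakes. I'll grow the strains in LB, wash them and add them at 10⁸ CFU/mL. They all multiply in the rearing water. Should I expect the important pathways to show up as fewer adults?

Your test conditions arrive stocked with something that could replace what you removed, and an input looks unimportant when the baseline already includes it. Cell biologists face this with platelet lysate, a medium supplement that can switch on interferon signalling and probably shrinks responses to test compounds.

Your larvae will digest all those LB-grown cells, probably obtaining nutrients that make up for missing pathways. Expect that some important knockouts may look entirely normal, and retesting only your hits would never recover them.

Screen all forty at about 10³ CFU/mL, after confirming that wild type works there. Plate water and washed larvae to distinguish scarce bacteria from metabolically unhelpful ones. Then use 10⁸ CFU/mL on the hits, to ask whether abundant biomass rescues them.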